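To measure how much of honey's antibacterial action comes from peroxide, microbiologists destroy the peroxide with catalase. However, catalase can also weaken methylglyoxal, another antibacterial ingredient, so peroxide receives credit for more activity than it supplies.

Cell biologists block lysosomal digestion with bafilomycin to see where a vanishing protein goes. Prolonged treatment probably also stalls its exit from the Golgi, concealing its normal delivery to lysosomes. In both cases, a blocker's second action distorts the verdict on its first.

Exercise.

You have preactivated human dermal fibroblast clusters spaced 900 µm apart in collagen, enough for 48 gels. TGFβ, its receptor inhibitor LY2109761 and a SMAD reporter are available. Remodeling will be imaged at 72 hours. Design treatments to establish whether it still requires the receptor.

Solution. LY2109761 corresponds to catalase or bafilomycin, and remodeling is the outcome open to a second influence. Unlike catalase, this drug can understate its target's role, making activation look self-sustaining. Its two actions can, however, be separated by dose.

The response is U-shaped. Remodeling falls near 2 µM, but 20 µM induces it through MEK–ERK, probably off target, even without TGFβ. Silent SMAD and good viability give no warning.

Use vehicle and five threefold steps from 0.25 to 20 µM, each with and without TGFβ, in quadruplicate. Remodeling above vehicle in inhibitor-only gels exposes stimulation. Select the lowest dose that silences SMAD and suppresses remodeling without raising phospho-ERK or killing cells.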